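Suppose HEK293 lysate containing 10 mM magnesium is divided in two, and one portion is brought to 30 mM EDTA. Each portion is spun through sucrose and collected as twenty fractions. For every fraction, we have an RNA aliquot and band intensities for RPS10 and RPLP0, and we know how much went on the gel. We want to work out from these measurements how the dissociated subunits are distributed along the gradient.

Ordinarily, one takes marker intensity as proportional to subunit abundance, but this assumes that the marker stays bound when magnesium removal loosens the rRNA.

Let B(i) be the band intensity in fraction i and p(i) the proportion loaded. The whole-fraction signal is S(i) = B(i)/p(i). Antibodies detect both bound and released protein, so

S(i) = k × q × N(i) + F(i),

where N is subunit abundance, q is the proportion retaining the marker, k is a detection constant, and F is released signal.

For RPS10 after 30 mM EDTA, q appears close to zero. Thus S reduces to F, which peaks at the top and cannot locate the subunit. For RPLP0, both terms contribute, giving two pools.

We must therefore obtain N from 18S or 28S rRNA in each gradient. Where that rRNA is absent, S equals F, so

Release ≈ sum of S in light fractions lacking that rRNA / sum of all S.

This interpretation requires collapsed polysomes and 80S ribosomes, intact rRNA and full-length protein. Evidence for near-total RPS10 loss is only qualitative, so check it against your untreated portion.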